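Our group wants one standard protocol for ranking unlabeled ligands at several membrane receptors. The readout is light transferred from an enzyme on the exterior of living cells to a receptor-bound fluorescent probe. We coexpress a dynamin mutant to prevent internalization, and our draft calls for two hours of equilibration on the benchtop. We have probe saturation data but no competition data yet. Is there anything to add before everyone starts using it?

Add a comparison with incubation on ice for every new receptor or competitor. Your draft assumes that preventing internalization holds the surface population steady. However, outward traffic continues, and anything that increases surface receptor density can increase bystander BRET.

The warning case is the β2-adrenergic receptor. Under conditions like yours, small amounts of the inverse agonist ICI118,551 drive the signal upward, possibly by bringing receptors to the membrane. The curve then has a peak that makes its fitted midpoint untrustworthy. Two hours on ice removes the peak.

I would write the protocol this way:

1. Introduce the receptor, surface luciferase and dominant-negative dynamin plasmids in approximately 20:1:5 proportions, and confirm a detectable probe signal.
2. Dispense probe and competitor dilutions in HEPES-buffered saline. A suitable β2 probe is BODIPY FL-propranolol at 300 nM. Every plate needs probe-free, probe-only and fully competed wells.
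3. Incubate duplicate plates for two hours, one on ice and one on the benchtop.
4. Leave the probe in, supply substrate and read immediately. For Gaussia, that means 5 µM native coelenterazine, with 530 nm counts divided by 480 nm counts.
5. Remove the probe-free background and express the results as percentages of probe alone.
6. Inspect the lowest doses for a repeatable overshoot, without trimming points or forcing the upper plateau. An overshoot confined to the warm plate suggests a cellular response, so choose ice. One on both plates requires an optical interference test in cells given no receptor DNA.
7. Apply a one-site fit to monotonic data, then compute Ki = IC50/(1 + [probe]/Kd). Repeat your saturation measurements if they were made at another temperature.
8. Extend the cold incubation to confirm a stable IC50, and list the temperature beside each result.

Evidence for the overshoot is limited to that one pairing. AT1, AT2, α1A-adrenergic, EGF and transferrin receptors can give ordinary curves at room temperature, so let the paired plates decide.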